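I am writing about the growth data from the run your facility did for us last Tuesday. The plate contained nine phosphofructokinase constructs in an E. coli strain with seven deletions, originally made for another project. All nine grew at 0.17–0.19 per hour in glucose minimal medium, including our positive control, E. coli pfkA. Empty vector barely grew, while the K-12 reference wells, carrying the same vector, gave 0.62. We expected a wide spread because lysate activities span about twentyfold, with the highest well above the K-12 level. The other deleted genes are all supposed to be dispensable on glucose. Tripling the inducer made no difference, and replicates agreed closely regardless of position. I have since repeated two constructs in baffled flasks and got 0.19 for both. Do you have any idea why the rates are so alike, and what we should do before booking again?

Most likely, something else in the host caps growth near 0.18 per hour, and even your weakest construct supplies enough phosphofructokinase to reach that ceiling. The slow pfkA control is the main clue. Individually dispensable genes can matter in combination, and repeatedly engineered strains can acquire secondary mutations. Your flask and inducer results argue against aeration, reader artefacts and insufficient expression.

Before booking again, I would do the following:

1. Grow the pfkA control, empty vector and K-12 on glucose, glycerol and fructose. The last two largely bypass this step, so slow growth relative to K-12 on those suggests a general defect or a block in lower glycolysis. A glucose-specific defect points towards uptake or Pgi.
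2. Review the genotype and sequence the genome, particularly checking ptsG, ptsHI, crr and pgi. Testing earlier strains in the lineage, complemented where necessary, can locate the responsible step.
3. Try thiamine, uracil, trace metals and 0.2% casamino acids separately. A much larger improvement than in K-12 suggests a partial nutritional requirement.

The most dependable fix is a fresh pfkA pfkB double deletion in your reference K-12, which I would start now. Book once pfkA restores nearly wild-type growth. Include an inducer series going down to zero, or a weaker promoter, because even a healthy host only separates enzymes while their activity limits growth.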